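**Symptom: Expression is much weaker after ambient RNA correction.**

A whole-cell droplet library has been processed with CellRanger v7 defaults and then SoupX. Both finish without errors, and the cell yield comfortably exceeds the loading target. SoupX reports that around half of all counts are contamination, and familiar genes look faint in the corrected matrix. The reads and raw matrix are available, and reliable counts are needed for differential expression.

The usual response is to set a lower contamination fraction by hand, but this substitutes a guess and leaves any false cells in the data. Surplus barcodes that are probably empty droplets can push the estimate up severalfold.

**Diagnosis:** Plot log UMIs per called barcode. A separate low peak alongside excess calls suggests overcalling.

**Remedy:**

1. Repeat `cellranger count` with `--force-cells` at roughly 1.2 times expected recovery. Setting `--expect-cells` imposes no cap.
2. Replot, and increase the number if the low peak has disappeared entirely.
3. Place a threshold at the trough, separately for every library.
4. Cluster provisionally, and discard barcodes below it unless they show markers of their own.
5. Recluster and run `autoEstCont` with the complete raw matrix supplied. Whole cells commonly give 0–10%.
6. Apply `adjustCounts` once the estimate holds steady across several nearby caps.

**Cautions:** Support for this remedy comes from one tissue, so the stability check matters. Forcing can lose real cells if the loading count is unreliable or the low peak contains an RNA-poor cell type. Nuclei can have truly higher contamination.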